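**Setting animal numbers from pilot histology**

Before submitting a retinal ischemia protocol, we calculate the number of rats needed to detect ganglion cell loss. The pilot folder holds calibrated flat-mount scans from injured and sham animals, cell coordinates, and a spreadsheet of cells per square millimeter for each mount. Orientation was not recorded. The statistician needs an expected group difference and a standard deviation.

Recalculate the densities before sending them. Mounts that lost more of their sparsely populated edge read too high, which adds scatter and, if injured retinas lost more, understates the injury. Totals are no substitute, because they fall with lost tissue.

1. **Center every scan on the optic disc.** It provides a shared anatomical landmark.
2. **Find the largest radius preserved in all mounts from both groups.** Without orientation marks, this approximates a matching region.
3. **Divide cells by tissue area within that radius.** Exclude cuts, holes and folds, since they cannot be counted.
4. **Take the group difference Δ and pooled standard deviation s from one value per rat.** For 80% power at two-sided 5% significance, allow roughly 16 × s²/Δ² rats per group.
5. **Repeat with the spreadsheet values.** There is little evidence on how large the distortion typically is, so check yours.
6. **Specify the same regional rule in the protocol.** The sample size applies to that endpoint, which leaves peripheral loss unmeasured.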